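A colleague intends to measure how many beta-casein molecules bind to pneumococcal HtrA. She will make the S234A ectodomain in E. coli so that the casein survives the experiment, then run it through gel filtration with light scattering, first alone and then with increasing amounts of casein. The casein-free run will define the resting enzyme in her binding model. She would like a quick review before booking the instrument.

Her baseline comes entirely from S234A, which already contains hexamer alongside monomer before any casein goes in. The wild-type ectodomain runs as a monomer, despite the family's reputation for trimers, so her model could start from the wrong particle.

She should first size intact, active wild type beside the mutant, using the same calibrated column and buffer and equal loads across her titration's HtrA concentrations. Whether casein makes the wild type form hexamers remains an open question. If the baselines differ, she should define the resting enzyme from the wild type and report the stoichiometry as specific to S234A.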